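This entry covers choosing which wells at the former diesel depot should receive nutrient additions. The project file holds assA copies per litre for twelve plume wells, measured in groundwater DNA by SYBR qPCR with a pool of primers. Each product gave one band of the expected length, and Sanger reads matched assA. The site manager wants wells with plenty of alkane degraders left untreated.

1. Treat the counts as potentially inflated. SYBR also counts unrelated products, which can share one band and escape Sanger detection.
2. Assay uncontaminated site wells, because values near their background do not show enrichment.
3. Deep-sequence high, low and background products, and identify them against a general database so that unrelated genes are recognised.
4. Multiply each count by its fraction of target reads. This only tests sensitivity, since library preparation shifts proportions.
5. Use the counts to choose wells only if enrichment survives and target fractions are high. Otherwise, redesign the primers and retest.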